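When measuring macrophage IL-1β responses to synthetic candidalysin, it is customary to dissolve the peptide in water and use 10 µM or more. Water instead leaves abundant 2–10 µm particles, and the preparation is about tenfold less cytotoxic than one started in DMSO. In LPS-primed THP-1 macrophage-like cells, the solvent also changes the apparent pathway. Blocking NLRP3, caspase-1 or potassium efflux reduces IL-1β release by 10 µM water-prepared peptide, but not by 1 µM DMSO-prepared peptide, which is similarly cytotoxic. Cathepsin B and phagocytosis inhibitors reduce both responses, so they cannot tell the two apart.

Insoluble material carries most of the water preparation's activity, including its NLRP3-dependent IL-1β release. Engulfed particles may trigger NLRP3 as crystals do, which would make that response an artefact. This isn't established, as aggregates could instead deliver concentrated toxin that genuinely activates NLRP3. Don't assume that either preparation better mimics naturally secreted toxin.

Dissolve the dry powder directly in neat DMSO at 1 mM, using 302 µL per mg of peptide. This stock shows no visible microparticles when diluted to 10 µM in water, and 1 µM releases more IL-1β than 10 µM of water-prepared peptide. Treat cells in serum-free medium, with 1% DMSO in both treatments and vehicle controls. Pilot doses up to 10 µM for three hours, measuring IL-1β and LDH release, and work around 1 µM or below. DMSO-prepared peptide releases less IL-1β at 10 µM than at 1 µM, possibly because of cytotoxicity.

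This pattern holds for one supplier's candidalysin in THP-1 cells. Don't assume that the NLRP3 independence extends to other doses, other suppliers, primary macrophages or infection. DMSO is also the place to start for similar hydrophobic peptides, while water remains suitable for peptides that demonstrably dissolve in it.

Results differ between labs, so check your own lot by viewing water and DMSO preparations at 10 µM under 200× magnification beside vehicle. If you see particles, spin 100 µL of stock at 100 × g for five minutes, then assay the upper 80 µL undiluted and the lower 20 µL diluted fivefold to learn whether the activity sediments. Test both preparations at 0.1, 1 and 10 µM with equal final DMSO, with and without a one-hour pretreatment with 2 µM MCC950, using nigericin to confirm that this NLRP3 inhibitor works.

Attribute NLRP3 activation to dissolved candidalysin only if MCC950 also reduces the response to a preparation free of microparticles.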